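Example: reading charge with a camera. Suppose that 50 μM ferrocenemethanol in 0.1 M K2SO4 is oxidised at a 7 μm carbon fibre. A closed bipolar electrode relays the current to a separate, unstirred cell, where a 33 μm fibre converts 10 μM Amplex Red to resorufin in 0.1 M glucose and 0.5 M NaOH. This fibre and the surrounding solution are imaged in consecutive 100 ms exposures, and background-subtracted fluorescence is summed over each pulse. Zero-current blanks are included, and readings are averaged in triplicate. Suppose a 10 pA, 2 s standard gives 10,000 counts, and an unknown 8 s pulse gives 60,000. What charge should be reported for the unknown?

The standard carries 10 pA × 2 s = 20 pC, so simple proportion would assign 120 pC to the unknown. That assumes each resorufin molecule contributes the same number of counts whatever the pulse length. However, resorufin fluoresces in every exposure until it leaves the field or is destroyed. Each frame measures the amount accumulated so far, and summing frames integrates the current a second time.

Simple proportion would survive only if resorufin disappeared in much less than 2 s. With a diffusion coefficient of roughly 5 × 10^-6 cm²/s, it spreads about 60 μm in 2 s and 130 μm in 8 s, so a field a few hundred micrometres across retains most of it. Alkaline glucose can reduce resorufin to a colourless form, and illumination can bleach it, but neither is likely to give a subsecond lifetime under ordinary imaging conditions. Zero-current blanks cannot correct for accumulation.

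Dye depletion is a smaller concern. The diffusion-limited current for 10 μM dye at a 33 μm disc is roughly 60 pA, comfortably above the currents involved.

For constant current and retained product, summed counts scale as current times duration squared, or equivalently as charge times duration. The unknown gives six times the counts over four times the duration, so it carries 6/4 times the standard's charge.

The charge to report is therefore about 30 pC, corresponding to 3.75 pA for 8 s, rather than 120 pC. This estimate assumes a steady pulse and negligible product loss, and any loss would make the true charge somewhat higher. An 8 s standard at a known current, or the fluorescence decay after a pulse, would supply that correction.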